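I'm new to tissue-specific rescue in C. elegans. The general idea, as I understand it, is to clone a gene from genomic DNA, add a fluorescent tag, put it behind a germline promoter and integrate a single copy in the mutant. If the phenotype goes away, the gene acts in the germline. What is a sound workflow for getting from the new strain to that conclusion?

Establish where the protein is before you interpret the rescue. A germline promoter does not guarantee confinement: genomic rme-2 driven by mex-5 can also give intestinal signal. For your gene, that is a possibility to check rather than the expected outcome.

Put your strain next to untagged worms of the same age and image whole animals, with settings unchanged, in the tag's channel and another. Look at gut cells far from the gonad. Granules there glow naturally, and signal matching the controls in brightness and pattern counts as autofluorescence. A clear surplus only in the tag's channel means the tag is present. Do this whatever motifs your sequence contains.

If you find real signal, start by trying cDNA with synthetic introns at the same locus, and image again. Losing gut signal with undiminished germline brightness implicates the native introns. Persistence sends you to the promoter, other retained sequence, the insertion site or protein arriving from germ cells.

Finally, score the phenotype in the line that passes, and conclude germline action if it rescues without gut signal.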